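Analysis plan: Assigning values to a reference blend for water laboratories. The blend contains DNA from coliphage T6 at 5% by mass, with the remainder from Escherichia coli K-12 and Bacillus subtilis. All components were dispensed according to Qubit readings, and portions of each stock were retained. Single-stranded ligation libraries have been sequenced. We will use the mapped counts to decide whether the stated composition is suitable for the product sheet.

We will correct the expected composition before interpreting the counts. Like T4, T6 carries glucosylated hydroxymethylcytosine. Qubit apparently underestimates T4 DNA about threefold, while ligation recovers it fairly well, yielding roughly two to three and a half times the nominal share. Severe depletion would be expected with multiple displacement amplification, which we did not use.

Retained stocks will be cleared of RNA and free nucleotides, then measured by absorbance and Qubit. We will define k as T6's absorbance-to-Qubit concentration ratio divided by the mean ratio for the bacterial stocks. The expected T6 read share will be 0.05k/(0.05k + 0.95), or about 14% if k is 3. The bacterial shares will shrink proportionally.

An excess near this prediction will be attributed to quantification, and the stated composition will be revised. Comparing against 5% would wrongly implicate the library.

Because the evidence comes mainly from T4, whose glucosylation differs from T6's, we will rely on our measured k. We will report it as approximate, since absorbance is imperfect and a modest library penalty may remain.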